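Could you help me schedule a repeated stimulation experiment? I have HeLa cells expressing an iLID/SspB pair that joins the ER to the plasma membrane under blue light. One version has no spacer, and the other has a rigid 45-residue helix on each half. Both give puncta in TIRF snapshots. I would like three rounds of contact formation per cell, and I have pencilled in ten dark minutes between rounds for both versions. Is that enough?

Probably not, especially for the helical version. Its spacers add about 90 × 0.15 = 13.5 nm. Expect its contacts to form sooner, grow larger, dissolve more slowly and settle further above baseline. Sharing a photoswitch does not equalize recovery, and arguing that short tethers hold longer by concentrating their partners gives the wrong order.

Even without a spacer, recovery after dim light takes several minutes to get halfway, so time each construct first.

1. Match expression and illumination, and stimulate once.
2. Follow contact area fraction in the plasma membrane partner's channel, using a non-activating wavelength, until it levels off.
3. Fit A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free.
4. Calculate the half-time, ln2/k_off, and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the resting value.

Restimulate only after verifying return to baseline. If the long version stays elevated throughout your session, use fresh cells for each stimulation and do the cycling with the short one.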